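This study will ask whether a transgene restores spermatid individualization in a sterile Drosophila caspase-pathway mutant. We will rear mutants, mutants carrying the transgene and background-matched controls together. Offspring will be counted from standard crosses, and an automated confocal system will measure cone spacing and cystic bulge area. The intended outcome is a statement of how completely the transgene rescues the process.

The degree of rescue will be judged by electron microscopy. Offspring counts and confocal measurements will be supporting data, because fertility, aligned cones and large bulges can coexist with defects in around half of cysts. That pattern is documented in just one mutant, so we will check directly whether it applies to our rescued flies.

We will section at least two to three testes per genotype, from males raised at 25°C and aged two to four days. Central position and differentiated mitochondrial derivatives will define eligible cysts, excluding young ones that normally share cytoplasm. Unfinished cysts can still qualify, so identically scored controls will provide the baseline.

The first endpoint will be individual membrane enclosure of all 64 spermatids. The second will be cytoplasm removal, scored separately because enclosed cells can retain cytoplasm.

Rescue will be declared incomplete if either failure clearly exceeds baseline. Otherwise, we will present counts and report no large residual defect, leaving small ones unexcluded. Should sections be unobtainable, we will report fertility and cone appearance alone.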